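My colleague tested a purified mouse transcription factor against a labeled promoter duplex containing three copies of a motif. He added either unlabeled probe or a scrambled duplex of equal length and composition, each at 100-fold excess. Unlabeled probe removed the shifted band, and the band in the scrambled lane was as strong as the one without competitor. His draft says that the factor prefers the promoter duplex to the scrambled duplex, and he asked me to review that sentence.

The sentence is supported. Competition gels become hard to interpret when both the identical and the unrelated DNA erase the band and someone concludes that the protein is nonspecific. A large excess lets even a weak ligand capture the protein, and the best ligand may be a strand that was never supplied alone. That outcome calls for direct affinity measurements on each strand, the duplex and scrambled controls.

Here the scrambled duplex left the band at full strength. It had a hundredfold numerical advantage and still failed to draw the protein away, while the same dose of unlabeled probe succeeded. Excess competitor has therefore concealed no difference between these two DNAs. Because they match in length and composition, the ordinary reading, that the order of the bases matters, is the right one.

His claim also concerns only the two duplexes he compared, so it needs no wider affinity panel. He should keep the sentence, show the competition lanes beside the lane without competitor, and state the fold excess in the legend.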